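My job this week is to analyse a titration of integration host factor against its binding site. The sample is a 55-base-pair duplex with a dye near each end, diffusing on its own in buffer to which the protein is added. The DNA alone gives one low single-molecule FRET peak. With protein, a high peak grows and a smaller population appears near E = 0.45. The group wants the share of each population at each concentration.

A middle population that arrives with protein makes me ask what the DNA is attached to. When it is mounted on origami, protein and carrier together can give background in that range, and I would need a carrier-free comparison before assigning it. Here the sample is already a free duplex. There is no carrier to produce that background, so I have no reason to fix the middle area or remove it from the total.

I will do the ordinary analysis. I will apply the same corrections and burst selection to every sample, locate the unbent peak from the DNA alone, and fit the titration with three Gaussians whose areas are all free. Each share is that component's area divided by the sum of all three. I will check the residuals, resample the bursts for uncertainties and plot the shares against concentration.

The middle population goes into the table with the others. Calling it a partly bent structure would still take the usual checks for dye effects and for exchange during a burst.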